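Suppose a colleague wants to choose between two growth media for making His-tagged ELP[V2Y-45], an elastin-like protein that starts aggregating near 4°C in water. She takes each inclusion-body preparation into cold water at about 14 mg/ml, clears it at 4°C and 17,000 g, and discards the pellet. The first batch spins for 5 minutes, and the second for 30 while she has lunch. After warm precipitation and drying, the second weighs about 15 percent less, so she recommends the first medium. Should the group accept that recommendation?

These weights cannot rank the media. This protein's transition spans a temperature range, so it can stay mostly in the cold supernatant while a growing share pellets as the spin continues. Half an hour can remove about a third, so the unequal spins could account for much or all of her difference. She should repeat both preparations at matched concentration, spinning each for 2 minutes at 4°C and 17,000 g in a pre-chilled rotor. Some product will still pellet, so she should save both pellets and check them on a gel before choosing a medium.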